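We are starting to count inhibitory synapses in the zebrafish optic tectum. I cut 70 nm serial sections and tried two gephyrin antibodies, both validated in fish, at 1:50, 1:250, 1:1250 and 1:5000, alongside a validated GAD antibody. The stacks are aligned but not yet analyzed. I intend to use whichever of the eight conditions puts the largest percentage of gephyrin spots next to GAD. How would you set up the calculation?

Make two separate choices, because that percentage is useful for comparing antibodies but can be nearly blind to overdilution. Under the following analysis, spots at and away from synapses tend to vanish together, so your top-scoring condition might miss most inhibitory synapses.

Transform each channel with p = Φ((intensity − mean)/SD), using its own image statistics and the standard normal cumulative distribution Φ. Multiply probabilities across 0.2 × 0.2 µm, and require signal in two successive sections. Combine gephyrin with GAD within 0.6 µm. Start with a 0.9 cutoff, verify it visually, and apply it everywhere.

For each antibody, plot detected synapses per µm³ and select a dilution from before the decline, unless further dilution improves the percentage substantially. Then compare the two antibodies by detected synapses divided by gephyrin puncta, letting density settle a tie.

This advice rests on limited work in mouse cortex, so plot the percentage across your dilutions to see whether it stays level in fish. Do not treat rodent synapse densities as targets for the tectum.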